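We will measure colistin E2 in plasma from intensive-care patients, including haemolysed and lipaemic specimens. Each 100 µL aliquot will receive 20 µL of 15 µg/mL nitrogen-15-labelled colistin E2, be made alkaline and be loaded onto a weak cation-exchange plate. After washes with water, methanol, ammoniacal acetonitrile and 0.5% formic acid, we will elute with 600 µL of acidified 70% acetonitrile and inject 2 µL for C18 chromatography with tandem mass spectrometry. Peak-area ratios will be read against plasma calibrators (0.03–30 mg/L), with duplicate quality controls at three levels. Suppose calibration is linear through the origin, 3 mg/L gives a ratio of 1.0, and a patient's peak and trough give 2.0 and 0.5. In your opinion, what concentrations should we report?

I'll start with the internal standard: 20 µL at 15 µg/mL puts 0.3 µg into 100 µL of plasma, equivalent to 3 mg/L. A ratio of 1.0 at 3 mg/L therefore makes sense.

The formic acid wash gives me pause, because it neutralises the sorbent's carboxyl groups and releases their ionic hold on colistin. However, a mixed-mode sorbent can still retain the lipopeptide hydrophobically during an aqueous wash. Any loss affects labelled and unlabelled colistin alike, so it would have to leave too little signal to matter, which the working calibration argues against.

Could haemolysis or lipaemia suppress ionisation? Somewhat, but the organic washes remove much of the lipid, the injection is small, and the nitrogen-15 standard co-elutes and experiences the same suppression. Even the trough is fifty times the lowest calibrator.

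If these patients receive colistimethate, I also have to consider hydrolysis creating extra colistin after collection, which the internal standard cannot correct. The anionic prodrug should largely wash away before the acidic steps, however. With chilled samples, prompt freezing and loading soon after alkalinisation, I would expect little conversion, and nothing described implies prolonged standing.

I would report 6.0 mg/L for the peak and 1.5 mg/L for the trough, specifically as colistin E2. Both are within range, and no dilution or recovery correction is needed because the plasma calibrators undergo the same preparation.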